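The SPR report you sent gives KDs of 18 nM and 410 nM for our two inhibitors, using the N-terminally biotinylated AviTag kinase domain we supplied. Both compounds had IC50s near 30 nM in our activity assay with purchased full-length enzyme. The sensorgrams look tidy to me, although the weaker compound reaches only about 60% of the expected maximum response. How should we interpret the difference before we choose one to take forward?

The 18 nM compound is the better supported choice because its binding and inhibition agree, but don't drop the other yet.

Most likely, the weaker binder prefers a state found in the full-length enzyme, through different phosphorylation or contacts outside the kinase domain. Alternatively, your activity assay may have reached its floor: with around 60 nM active enzyme, any tight binder gives an IC50 near 30 nM. That could hide a difference, although it wouldn't alone explain 410 nM. Slow binding or a potent impurity could also flatter the weaker compound.

The 60% response may simply reflect incomplete saturation, as you'd expect that at about 600 nM. If it is a true plateau while the other compound reaches its expected maximum, suspect limited solubility or binding to only part of the immobilised protein, and treat that KD as provisional.

The quickest test is to assay both compounds against both proteins, provided your domain is active, using low nanomolar enzyme and ATP near each Km, with and without a 60 minute preincubation. Check purity by LC-MS, and extend the SPR to about 5 µM if solubility allows.

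If the weaker compound loses potency only against the domain, the construct explains the gap, and cellular target engagement and selectivity should decide. Otherwise, advance the 18 nM compound.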